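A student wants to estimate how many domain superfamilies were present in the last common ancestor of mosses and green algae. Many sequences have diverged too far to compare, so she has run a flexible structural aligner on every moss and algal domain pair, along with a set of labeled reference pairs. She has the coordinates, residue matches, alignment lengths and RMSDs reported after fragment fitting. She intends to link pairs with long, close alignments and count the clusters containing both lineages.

**1. What could distort her count?**

False links could merge separate superfamilies or make lineage-specific ones look ancestral. Unrelated domains contain similar short fragments, and fitting these independently conceals differences in their arrangement. Their RMSDs then resemble those of homologs, even with a penalty on bends.

**2. How should she decide which pairs to link?**

She should retain the N residue matches but return to the original Cα coordinates. After centering both matched sets, she fits one least-squares rotation R, rejecting no outliers, and calculates RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N). She links pairs with low s = RMSD − mN, training m and the cutoff to reject the most unrelated reference pairs at, say, 90% sensitivity.

**3. What should she check before counting?**

She should measure false links on held-out superfamilies, treating hard decoys separately from random pairs, because one error can join two clusters. Hinged homologs may be wrongly split and need inspection. Links within a shared fold need further evidence, since this score is not established for distinguishing ancestry there.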